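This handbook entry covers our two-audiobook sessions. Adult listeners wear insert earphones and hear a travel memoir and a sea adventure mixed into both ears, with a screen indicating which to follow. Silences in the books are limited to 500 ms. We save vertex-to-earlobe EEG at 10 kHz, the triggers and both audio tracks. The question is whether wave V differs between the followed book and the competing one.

These recordings arise from the brainstem and cortex responding together. Whenever a reader pauses, the cortex produces large offset and onset responses that depend on attention. Ordinary deconvolution smears them across zero lag, where they can mimic a change in wave V.

1. Schedule each passage once as target and once as competitor, counterbalancing order. Passages differ in the responses they evoke, even with the same reader.
2. Apply a causal first-order Butterworth filter at 30–2000 Hz before epoching, then correct clock drift. Causal filtering avoids spreading activity backward, but do not rely on it to remove the shift.
3. Mark silences over 490 ms in each separate track, because the mixture hides them.
4. **Zero the EEG during every marked silence, even if the other reader continues.** This is the crucial protection against cortical contamination. Keep the timing, use this one masked recording for both books, and log the fraction zeroed, as heavy masking can reduce amplitudes.
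5. Sum modeled auditory nerve rates across characteristic frequencies and resample to 10 kHz, giving each book a regressor aligned with the EEG.
6. For each condition, calculate `IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, summing and averaging over trials. X is the regressor spectrum and Y the masked EEG spectrum. The weights b are inverse EEG variances normalized to total one, so noisy trials count less. Shift the waveform later by the model's latency.
7. Plot long negative lags, masked and unmasked. Slow separation well before zero signals contamination, whose size and sign are not well established. To trace it, average unmasked 1–20 Hz EEG around pause starts by condition, looking near 100 ms and after speech resumes. Extending the mask over the onset response is sensible for a lingering shift, though untested.
8. Compare the 4–9 ms maxima only when baselines match. Verify attention through an enhanced cortical negativity near 100 ms, and use Bayes factors, because nonsignificance alone does not establish equality.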